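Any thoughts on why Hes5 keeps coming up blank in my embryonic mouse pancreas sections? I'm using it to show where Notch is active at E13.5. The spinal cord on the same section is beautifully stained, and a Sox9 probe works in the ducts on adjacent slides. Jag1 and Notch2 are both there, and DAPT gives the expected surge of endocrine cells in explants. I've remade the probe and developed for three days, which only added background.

Hes5 is most likely blank because the embryonic pancreas expresses little or none of it. Notch uses different targets in different tissues, and while Hes5 is excellent in the neural tube, the established pancreatic readout is Hes1. Your spinal cord staining shows that the probe works, Sox9 shows that the pancreatic RNA is intact, and the DAPT response supports active Notch signalling, so I'd stop optimising Hes5.

For the next round, I'd do the following:

- Run a Hes1 probe with your existing protocol and normal development time, next to a Sox9 slide. At E13.5, expect signal mainly in the Sox9-positive trunk epithelium, with little in differentiating endocrine cells. Patchiness is normal because Hes1 levels fluctuate and neighbouring cells signal to each other.
- Add Neurog3, ideally on the same section. Cells with strong Neurog3 should be low in Hes1, which makes a useful internal check. An E-cadherin counterstain helps separate epithelial signal from that in mesenchyme and vessels.
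- Confirm that the signal depends on Notch, since other pathways also regulate Hes1. Treat explants with your working DAPT dose or vehicle for about 4 to 6 hours, then measure Hes1 by in situ or qPCR. Keep the treatment short, because after a day or two a fall could simply reflect progenitors having differentiated.

The quickest check is qPCR for Hes1, Hes5, Hey1, HeyL and Nrarp on any cDNA left from your control and DAPT explants. I'd expect Hes1 to be plentiful and reduced by DAPT, with Hes5 near the detection limit. Any of the others that falls gives you a second marker.

If chromogenic Hes1 is too faint or diffuse, move to RNAscope or HCR for better sensitivity and cellular resolution. Hes1 immunostaining is another option, though it usually needs antigen retrieval and tyramide amplification. Staining for cleaved Notch1 gives more direct evidence of receptor activation, but it won't detect signalling through Notch2.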